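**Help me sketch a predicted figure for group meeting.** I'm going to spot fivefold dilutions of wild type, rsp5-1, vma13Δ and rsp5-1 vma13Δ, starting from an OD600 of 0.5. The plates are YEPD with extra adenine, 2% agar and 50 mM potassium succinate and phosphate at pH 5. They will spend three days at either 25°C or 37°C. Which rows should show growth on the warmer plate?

**Best answer:** Part of your prediction rests on an allele's reputation, and that reputation was earned on different plates. Temperature sensitivity is a property of the strain and its surroundings together. Even when the gene is essential, altering the medium can restore growth at a temperature that normally prevents it.

Going by reputation, you would draw both rsp5-1 rows blank. That underestimates the single mutant badly enough to make a correct plate look like a strain mix-up.

Your pH 5 buffer is what changes the picture, because rsp5-1 grows at 37°C on this medium. So does the phosphatase mutant glc7-12. Whether acidity, potassium or osmotic strength is responsible hasn't been worked out.

Draw growth for wild type, vma13Δ and rsp5-1, without promising that the mutants will make full-sized colonies. Draw very poor growth for the double mutant. This is convenient, since a blank rsp5-1 row would hide any additional defect.

When you run it, keep all four genotypes on the same plate, use independent spores isolated at 25°C, and judge the double against the two singles beside it. Also spot wild type and rsp5-1 on unbuffered YEPD at both temperatures. The mutant should fail there at 37°C. If it grows on that plate too, check the strain and the incubator.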